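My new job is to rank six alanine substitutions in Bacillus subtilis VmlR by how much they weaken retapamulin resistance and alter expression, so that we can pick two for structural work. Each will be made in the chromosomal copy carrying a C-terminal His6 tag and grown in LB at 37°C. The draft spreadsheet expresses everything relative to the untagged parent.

That denominator would make a harmless substitution look about eightfold weaker. The tag alone costs that much against retapamulin, although it spares tiamulin resistance.

I need replicated twofold retapamulin series for parent, tagged and knockout strains together. Among their minimum inhibitory concentrations, parent/tagged measures the tag's cost and tagged/knockout the protection left to lose. Ample protection won't vouch for regulation, so I'll also compare parental and tagged transcript induction at several subinhibitory doses.

If the responses diverge, I'll try retagging before making mutants. If they coincide, I'll start with this background and rank every substitution against unmutated VmlR-His6.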